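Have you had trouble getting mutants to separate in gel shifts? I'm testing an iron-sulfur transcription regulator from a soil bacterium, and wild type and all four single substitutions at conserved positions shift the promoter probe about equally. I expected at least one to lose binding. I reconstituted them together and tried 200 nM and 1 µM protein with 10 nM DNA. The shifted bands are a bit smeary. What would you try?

My best bet is that you're saturating the probe. If wild type binds with a Kd of 5 nM, even a mutant ten times weaker will shift about 80% of it at 200 nM. Drop the DNA to 0.1 to 1 nM, as detection allows, and run twofold protein dilutions from 500 nM to about 0.25 nM. Quantify the loss of free probe, which is more reliable than measuring smears.

Nonspecific binding is next, and would also explain the smearing. Include an unrelated probe of similar length, and try 10 to 50 ng/µL poly(dI-dC) with 100 to 150 mM KCl. A specific shift should disappear with a 100-fold excess of unlabeled promoter but survive the same amount of unrelated DNA. Do that competition at a protein concentration giving about half a shift.

If the substitutions are at or near cluster ligands, reconstitution may also have rescued them, since excess iron and sulfide can fill a site that loads poorly in cells. Compare anaerobically purified proteins without reconstitution, and measure iron per protein. If the singles keep their cluster, combine substitutions before ruling those residues out as ligands. Run apo wild type too, because some regulators, such as IscR at certain promoters, bind without a cluster.

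For sharper bands, desalt and spin the reconstituted protein, add 5% glycerol and 0.1 mg/mL BSA to the reactions, and use a cold, prerun 5 to 6% gel. Leave EDTA out, and work anaerobically if the cluster is oxygen sensitive.

I'd start with apo and holo wild type against both probes, then titrate the mutants under conditions that give specific binding. Fluorescence anisotropy is a good fallback if the smears persist. If the curves still match, these residues may matter for sensing or activation instead, which you can test with a promoter reporter in a deletion strain.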